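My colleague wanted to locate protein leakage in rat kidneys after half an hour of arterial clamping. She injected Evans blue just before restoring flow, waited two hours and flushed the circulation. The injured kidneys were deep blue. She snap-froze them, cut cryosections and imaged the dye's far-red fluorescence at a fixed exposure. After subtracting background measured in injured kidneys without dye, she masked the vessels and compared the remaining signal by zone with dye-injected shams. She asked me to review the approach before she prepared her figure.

The approach is suitable, and she should go ahead. Evans blue can mislead when someone looks for its color by brightfield in thin sections of fixed, paraffin-embedded kidney. In that preparation, blood in the vessels can remain blue while leaked dye goes unseen, and albumin immunostaining is needed to map the leak.

Her sections were frozen and read by fluorescence. They never passed through the solvents used for paraffin embedding, and detection did not depend on a thin slice absorbing enough light to look blue. Fluorescence is a sensitive, established way to locate this dye in frozen tissue, so there is no reason to replace her readout with an antibody stain.

The ordinary requirements are also met. Exposure was constant, tissue without dye accounts for autofluorescence, the mask removes vascular signal, and the shams provide a baseline. She should average the fields within each zone for each rat, treat the rat as the unit of comparison, and label the figure as extravascular Evans blue fluorescence.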